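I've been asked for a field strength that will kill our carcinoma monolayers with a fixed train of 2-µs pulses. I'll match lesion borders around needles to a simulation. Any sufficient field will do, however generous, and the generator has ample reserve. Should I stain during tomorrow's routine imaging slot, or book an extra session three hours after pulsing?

Waiting overnight leaves a gap, and effects that fade get underestimated across gaps. In allergen-challenged mouse lungs, for instance, a macrophage dye can appear briefly in other cells and escape the final check.

My lesions could shrink too, probably as dead cells lift off and survivors move in, inflating the threshold. Labs differ on this, so if I wanted the minimum lethal field, I'd stain at 2–4 hours and check later wells.

But I only need a sufficient field. Shrinkage moves the border towards stronger fields, which are still lethal. Bubbles, which can mislead either way and call for a wider cathode, are a concern from about 100 µs, far above my pulse length. I'll keep the needles and stain tomorrow.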